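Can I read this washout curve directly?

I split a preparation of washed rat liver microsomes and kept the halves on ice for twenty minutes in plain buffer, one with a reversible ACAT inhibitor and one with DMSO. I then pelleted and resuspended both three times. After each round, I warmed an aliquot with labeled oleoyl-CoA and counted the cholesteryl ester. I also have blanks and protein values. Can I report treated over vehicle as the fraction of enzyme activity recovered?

Yes, that ratio works for your experiment.

It becomes misleading when the inhibitor is given to living cells. They keep delivering cholesterol to the membranes around the blocked enzyme, so substrate builds up within minutes. An oleate pulse after washout then reflects extra substrate as well as freed enzyme, and can exceed vehicle. In that case, you would solubilize the cells and assay them in mixed micelles with excess cholesterol.

You added the compound after isolating and splitting the membranes. On ice in plain buffer, neither half is receiving cholesterol or esterifying an appreciable amount, so both enter the assay with the same supply. Reconstitution is unnecessary.

Calculate each activity as (sample dpm − blank dpm) ÷ (dpm per pmol × minutes × mg protein). Use the protein measured after that wash, since pelleting loses material. Divide by the vehicle activity from the same round and multiply by 100. Provided the reaction is linear with time and protein, plotting that percentage against wash number gives your recovery curve.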